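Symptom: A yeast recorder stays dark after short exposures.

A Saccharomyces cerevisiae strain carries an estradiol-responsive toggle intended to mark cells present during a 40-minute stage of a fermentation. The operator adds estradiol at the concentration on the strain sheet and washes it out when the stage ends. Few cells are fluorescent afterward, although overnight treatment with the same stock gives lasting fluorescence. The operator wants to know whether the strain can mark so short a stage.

Possible cause: The listed concentration may suit prolonged induction yet be much too low for a brief one. Failure at that dose does not establish that the circuit is inherently slow. In bacterial toggles, a fivefold increase can shrink the necessary exposure from hours to tens of minutes. Whether this yeast gains as much must be checked directly.

Test: Try the listed dose and 2.5, 5 and 10 times that amount, each for 15, 30, 40 and 60 minutes and overnight. Match the solvent across tubes and monitor growth. Merely doubling the dose could leave you below the threshold.

Wash twice, let the yeast double several times without estradiol, and count positive cells against an untreated sample. Include a pulsed strain without the feedback repressor. Any signal it retains points to residual hormone or reporter.

Remedy: Adopt a tolerated dose that marks enough cells within 40 minutes, and verify that the mark lasts under fermentation conditions. Log dose, pulse length, marked fraction and readout delay. Consider redesigning the strain if the response plateaus or toxicity appears before you reach the target.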